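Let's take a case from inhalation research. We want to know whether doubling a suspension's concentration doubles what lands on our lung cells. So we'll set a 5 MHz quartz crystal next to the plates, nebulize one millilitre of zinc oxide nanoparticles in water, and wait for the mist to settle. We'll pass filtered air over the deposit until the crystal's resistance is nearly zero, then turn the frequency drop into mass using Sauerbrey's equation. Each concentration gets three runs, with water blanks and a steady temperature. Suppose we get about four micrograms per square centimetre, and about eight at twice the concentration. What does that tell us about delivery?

The zinc oxide first passes through the nebulizer, where some remains, and then travels in droplets that land on the walls, plates or crystal. Stronger suspensions could aggregate or nebulize less efficiently, but concentration-dependent losses would bend the response away from doubling. Constant fractional losses leave the ratio intact. Since settling mist spreads fairly evenly, the adjacent crystal is a reasonable proxy for the plates.

On drying, water leaves and zinc oxide remains, together with any nonvolatile additive. Blanks cover residue from the water. A stabiliser in the stock would scale with concentration and inflate the absolute mass, but would preserve the ratio.

The remaining concern is whether a powder couples to the crystal as a rigid film. At 5 MHz, sensitivity is about 57 Hz per microgram per square centimetre, giving shifts of roughly 230 and 450 Hz. These are easily measured and tiny relative to the resonant frequency. The loads equal only about 7 and 14 nanometres of solid zinc oxide. Although the real deposit is patchy, many small spots average out, and nanoparticles adhere strongly relative to their inertia. A wet or loosely coupled layer would dissipate energy, which the near-zero resistance argues against.

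The result therefore supports proportional delivery over this range: doubling the concentration doubles the deposited mass, from about four to eight micrograms per square centimetre. This estimates what lands on the cells, while subsequent dissolution and uptake are separate quantities.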